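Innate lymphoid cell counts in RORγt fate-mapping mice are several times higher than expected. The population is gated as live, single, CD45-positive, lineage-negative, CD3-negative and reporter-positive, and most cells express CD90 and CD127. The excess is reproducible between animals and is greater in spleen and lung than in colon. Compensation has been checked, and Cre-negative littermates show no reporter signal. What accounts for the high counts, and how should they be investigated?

The likeliest cause is T cells leaking through the CD3 gate. Thymocytes express RORγt at the double-positive stage, so essentially all αβ T cells are reporter-positive. Many also express CD90 and CD127, and their abundance in spleen and lung fits your pattern. They can downregulate CD3 and TCRβ together, but CD5 stays high and exposes them.

- Stain for TCRβ, TCRγδ and CD5 separately from the lineage channel, with fresh, titrated CD3 on a bright fluorochrome. Preferably give CD5 its own channel, setting the boundary with an FMO and the sample's own T cells. Exclude positives and recount for each animal and tissue, as contamination varies.
- If the excess persists, stain intracellular CD3ε to catch T cells that have internalised their receptor.
- If they aren't T cells, stain RORγt and NK1.1, since the reporter also marks ex-ILC3s. Prefix with 2% formaldehyde to retain reporter fluorescence.

Check B cells too, as widespread labelling would indicate germline recombination. If doubt remains, sort the CD5-positive and CD5-negative fractions and test for TCR rearrangements.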